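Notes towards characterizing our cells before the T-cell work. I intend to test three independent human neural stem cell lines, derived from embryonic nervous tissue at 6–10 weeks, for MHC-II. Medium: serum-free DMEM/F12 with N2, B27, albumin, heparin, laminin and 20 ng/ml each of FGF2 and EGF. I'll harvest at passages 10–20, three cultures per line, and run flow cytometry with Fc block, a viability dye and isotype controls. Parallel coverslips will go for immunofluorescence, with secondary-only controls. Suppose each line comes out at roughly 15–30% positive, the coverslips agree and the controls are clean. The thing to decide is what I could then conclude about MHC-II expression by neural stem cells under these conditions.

Fc block, dead-cell exclusion and clean isotypes would deal with the usual sources of false staining, and the coverslips would confirm the signal in cells that have not been dissociated. That leaves the identity of the positive cells. Microglia are already entering the nervous system at 6–10 weeks and can express MHC-II, so could I be counting carried-over microglia?

They would have to make up 15–30% of all three lines after at least ten passages. They start as a small minority, and this medium supplies neither CSF1 nor IL-34, on which their maintenance depends, while FGF2 and EGF drive neural stem cell expansion. Even with modest 1:3 splits, ten passages would dilute a non-dividing population roughly 60,000-fold. Neural stem cells cannot replenish them, because microglia come from a separate, yolk sac lineage. Any survivors would be far too few to explain the result.

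Agreement across three independent lines would also argue against a peculiarity of one donor, and the medium contains no added interferon-γ to induce expression.

I could conclude that a substantial subpopulation, roughly 15–30%, of these human embryonic neural stem cell cultures expresses MHC-II protein under standard serum-free expansion conditions at passages 10–20, without deliberate inflammatory stimulation. I would report each line's mean and spread across its three cultures, and go into the T-cell work treating all three lines as partly MHC-II-positive.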